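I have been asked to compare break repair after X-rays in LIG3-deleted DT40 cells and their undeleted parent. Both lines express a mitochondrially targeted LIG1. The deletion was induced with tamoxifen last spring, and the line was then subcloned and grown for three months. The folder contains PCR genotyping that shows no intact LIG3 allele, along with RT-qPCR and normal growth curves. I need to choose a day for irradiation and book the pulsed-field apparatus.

Does the day matter here? It would after a fresh deletion in unrescued cells. Their extracts lose ligation activity by days 2 to 3 while the western band lingers, and apoptosis starts around day 4. I would then choose the day by plasmid joining in whole-cell extracts, which mainly reports LIG3. Laboratories have had mixed results with that pattern, so I would check it against our own blots first.

These cells, however, were subcloned after deletion and have divided for three months. The original protein has long since been diluted away, and the mitochondrial ligase keeps them alive. There is no closing window to find, so the genotype is sufficient and I can take any free slot.

I will irradiate both lines in exponential growth, collect matching recovery times, and compare the damage remaining across independent cultures, with routine viability checks. LIG4 repairs most double-strand breaks and LIG1 supports alternative end joining, so similar curves would give me no reason to doubt the knockout. I will book Tuesday.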